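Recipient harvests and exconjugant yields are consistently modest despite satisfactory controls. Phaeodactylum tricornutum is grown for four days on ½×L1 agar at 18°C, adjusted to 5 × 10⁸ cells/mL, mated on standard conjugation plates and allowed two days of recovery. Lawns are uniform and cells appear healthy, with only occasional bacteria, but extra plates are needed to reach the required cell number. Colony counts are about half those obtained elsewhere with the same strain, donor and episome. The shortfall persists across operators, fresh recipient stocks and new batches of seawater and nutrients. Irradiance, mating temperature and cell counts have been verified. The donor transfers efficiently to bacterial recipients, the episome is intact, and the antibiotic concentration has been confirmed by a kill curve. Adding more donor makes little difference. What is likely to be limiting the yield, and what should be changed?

The likeliest limit is the plain ½×L1 used to grow the recipients, since the harvest is already poor before any donor is added. Add 5% LB, which can roughly double both the harvest and the exconjugants from an equal number of cells, enough to close your gap. The cells may use the organic nutrients, though the mechanism is uncertain. Occasional bacteria are no reason to omit LB, but check microscopically for overgrowth before harvesting.

For one litre, autoclave 10 g agar in 450 mL water, then add 500 mL sterile L1 and 50 mL LB at 50°C. Pour deep plates and avoid overdrying.

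If that fails, suspect the agar and autoclaving. Some agars carry inhibitors, and autoclaving agar with phosphate generates peroxide. Try a different, purified or washed agar, autoclaved separately as above. Next comes nutrient depletion, which fresh stocks would not cure. Check whether the other laboratory's ½×L1 halves everything or only the seawater, and try full nutrients at half salinity.

To distinguish these, seed 2.5 × 10⁷ cells per plate from one exponential culture onto your current plates with and without LB, the new agar, your agar with full nutrients and, ideally, plates from the other laboratory. Include recipients harvested from exponential liquid culture, though these usually mate less well. Record cells per plate, then mate equal numbers in triplicate with one donor preparation, and adopt whichever condition gives the most colonies.

If liquid-grown cells do best, simply bypass the lawns. If a new agar improves harvests but not colonies, repeat the swap for the mating and selection plates, which probably contain the same agar.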